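What else does your inhibitor do? In cultured neurons, the chloride channel blocker NPPB can raise internal chloride when users expect a fall. It also makes the membrane voltage less negative, which probably draws chloride in through routes left open.

Yeast workers use guanidine to inhibit the chaperone Hsp104. At room temperature the standard dose can stop colony growth, possibly by disturbing sterol synthesis, so a dispensable protein looks necessary. Both drugs have a second effect on the measurement, which gets credited to the intended target.

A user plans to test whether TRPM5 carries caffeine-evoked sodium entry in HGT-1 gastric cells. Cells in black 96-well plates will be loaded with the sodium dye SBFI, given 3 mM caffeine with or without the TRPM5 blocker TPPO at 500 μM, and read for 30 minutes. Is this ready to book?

This design also equates one drug's effect with one protein's contribution, so any other action enters the answer. Like NPPB, TPPO raises the signal it should lower, possibly through other channels. Here it gives about as much signal alone as caffeine does, and the pair gives roughly double. You would dismiss TRPM5, although silencing it removes most of caffeine's effect.

Please make knockdown your primary test before booking. Substituting nicotine lowers resting sodium, and the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum. Bring silenced, mock and non-targeting groups, verified by qPCR, and give each vehicle and caffeine, using six wells per condition in at least four independent experiments.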